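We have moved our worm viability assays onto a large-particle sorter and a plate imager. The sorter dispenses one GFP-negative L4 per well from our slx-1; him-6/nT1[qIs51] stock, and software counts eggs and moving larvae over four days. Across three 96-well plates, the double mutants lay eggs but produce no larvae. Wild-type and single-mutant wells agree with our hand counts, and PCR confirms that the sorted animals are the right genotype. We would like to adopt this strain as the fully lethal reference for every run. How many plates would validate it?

Change the stock that feeds the sorter before running more plates. Build slx-1/hT2; him-6 with GFP-marked hT2, using mutations outcrossed at least four times, and freeze it early because him-6 destabilizes the genome.

Accurate sorting and PCR establish what each animal carries, but all your wells share an nT1 parentage. That can lower apparent viability in homozygotes that have lost the balancer. For this genotype, as for mus-81; him-6, expect nothing to survive by the nT1 route and roughly 15–20% by the hT2 route. Extra plates would only make a biased figure more precise.

Sort non-green L4s whose mothers were green, keeping later homozygous generations out of the input, and calculate larvae divided by eggs. Run both stocks side by side, since the cause is unknown, direct comparisons are scarce and background differences remain possible. Also try growing the homozygotes for several generations, genotype the survivors and test another allele.

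For a fully lethal reference, slx-4; him-6 is a better candidate. Confirm its zero through a second balancer or unbalanced heterozygotes before adopting it.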